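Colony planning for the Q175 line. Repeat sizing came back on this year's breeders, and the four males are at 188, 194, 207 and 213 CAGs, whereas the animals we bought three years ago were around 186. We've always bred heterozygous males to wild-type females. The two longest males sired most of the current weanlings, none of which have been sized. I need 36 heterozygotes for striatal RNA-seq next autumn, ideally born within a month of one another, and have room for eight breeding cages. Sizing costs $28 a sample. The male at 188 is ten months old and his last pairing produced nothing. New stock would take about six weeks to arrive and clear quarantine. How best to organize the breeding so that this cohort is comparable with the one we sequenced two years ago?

Match the repeat lengths of the cohort you sequenced, so look those up or size leftover tissue first. Assuming they were near 186 to 190, I'd order four young, sized males now, since six weeks fits easily. Pair the 194 male as backup, retire the 207 and 213, and don't count on the 188. Skip sizing the long males' weanlings, as paternal transmission tends to expand the repeat.

Count back from your collection age and set up eight trios together, using young wild-type females and adding sized sons or extra purchased males to fill the cages. Sixteen females should give roughly 40 to 45 heterozygotes, which is too few if you need one sex.

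Size every candidate (about $1,200), match age and sex, and resequence some old RNA to gauge batch effects.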